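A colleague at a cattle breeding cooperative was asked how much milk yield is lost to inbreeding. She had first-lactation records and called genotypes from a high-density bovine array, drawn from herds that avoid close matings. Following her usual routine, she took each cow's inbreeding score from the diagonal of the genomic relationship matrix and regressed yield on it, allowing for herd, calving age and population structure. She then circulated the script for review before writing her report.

Refit using F_ROH, the summed length of homozygous runs divided by the cattle autosomal genome length. Start with runs above 1.5 Mb, but revalidate the calling settings, which were established for humans.

Long runs track rare recessive alleles. The present score, essentially F_UNI, adds coincidental homozygosity at common markers. If rare alleles cause the loss, that noise multiplies the slope by roughly var(F_ROH)/var(F_UNI), understating the cost most in outbred herds.

The evidence is mixed, and common causal alleles could favour the original score. Put both in one model and check which carries the effect.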